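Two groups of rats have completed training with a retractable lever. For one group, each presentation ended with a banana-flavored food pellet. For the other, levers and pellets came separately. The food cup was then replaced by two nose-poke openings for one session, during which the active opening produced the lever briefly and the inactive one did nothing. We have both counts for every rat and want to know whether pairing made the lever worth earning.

Start with what generates a poke. General activity and exploration contribute a count B at each opening, provided sides are balanced. A moving lever may attract an additional S active pokes regardless of training. Its learned value adds R in paired rats.

Under this additive model, paired rats average B + S + R active pokes and B inactive pokes, so subtraction leaves S + R. In unpaired rats it leaves S. Therefore:

R = mean paired (active − inactive) − mean unpaired (active − inactive).

Can one session reveal R? With ethanol cues it may not, because preference can be restricted to certain later sessions and to sign-trackers, which engage the lever during training. That warrants about four daily tests. Brief habituation is no assured remedy, and masking by exploration is unproven.

This lever predicted food, however, and food cues commonly work in a single session with no habituation described. Calculate R from the existing counts and test the group-by-opening interaction. A reliably positive R supports conditioned reinforcement. Findings vary among laboratories, so check your own estimate's confidence interval.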